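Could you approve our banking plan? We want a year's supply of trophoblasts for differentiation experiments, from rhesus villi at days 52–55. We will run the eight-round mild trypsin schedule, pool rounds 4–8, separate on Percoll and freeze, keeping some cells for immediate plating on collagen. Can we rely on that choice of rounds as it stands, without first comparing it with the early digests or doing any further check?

Yes, you can rely on those rounds without a comparison. At that age, rhesus rounds 4–8 give cultures that are more than 90% cytokeratin 7 (CK7)-positive and vimentin-negative after Percoll and plating. Rounds 1–3 give about 40%, chiefly because around half their attached cells express both markers. Stopping early would not spare you any stroma, as vimentin-only cells are about 1% either way.

Keep to the schedule, since the result is tied to it. Digest minced, washed villi at 37 °C in 0.1% trypsin for 10 min and then 0.2% for 10 min, both unagitated. Continue with six agitated 30 min rounds at 0.2%, harvesting after each. Whenever you quote purity, use both markers, because CK7 by itself cannot tell the pools apart.

Recovery from the freezer is less certain. Late cells are said to be more plentiful and to tolerate freezing better, but that gives you no figure for budgeting a year's vials.

Bank washed interface cells from rounds 4–8 in 10% DMSO, and thaw one vial to set how many each experiment gets.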